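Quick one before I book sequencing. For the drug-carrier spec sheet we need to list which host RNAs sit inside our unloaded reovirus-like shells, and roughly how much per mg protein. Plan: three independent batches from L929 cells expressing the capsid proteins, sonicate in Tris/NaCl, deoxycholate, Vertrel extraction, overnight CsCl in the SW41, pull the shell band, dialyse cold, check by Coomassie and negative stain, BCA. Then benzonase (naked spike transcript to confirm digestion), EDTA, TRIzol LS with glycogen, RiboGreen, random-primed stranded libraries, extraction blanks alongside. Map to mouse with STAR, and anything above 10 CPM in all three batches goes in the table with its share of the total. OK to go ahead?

The purification itself should suit these particles. Reovirus-type shells generally tolerate deoxycholate, Vertrel and CsCl, and negative stain will reveal gross damage. EDTA followed by TRIzol should stop benzonase before it reaches released RNA, and random priming suits fragmented or non-polyadenylated material. Mapping to mouse omits the capsid transcripts, but that is acceptable for a table explicitly limited to host RNA.

The harder issue is that nuclease protection followed by sequencing works best on virions, where a packaged genome outweighs the carryover. Your shells may hold almost no RNA. Traces of host RNA bound to proteins, caught in aggregates or stuck to the shell surface could then supply most of the library. Such RNA can survive benzonase while a naked transcript disappears completely, and Coomassie and negative stain could easily miss its carriers. CsCl removes most free RNA, but very little is needed to make a library.

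Your filters would not catch this. Extraction blanks never encounter cell lysate, and abundant cellular transcripts would recur in all three batches. CPM measures only a share of the library, so even empty shells could yield thousands of entries above 10 CPM. RiboGreen near its detection limit could then turn those shares into convincing but unsupported amounts per mg.

I would hold the booking for two changes. First, take matched L929 cells lacking the capsid proteins through the whole procedure, collecting the same density fraction and comparing equal cell equivalents. Second, add a known mass of RNA standards in the TRIzol, and replace the CPM cutoff with absolute excess over that mock. List what passes as shell-associated, nuclease-resistant RNA, since the mock cannot exclude protection on the outer surface, and give an upper limit per mg if nothing passes. I cannot tell whether your shells are empty, but I am fairly confident the current plan risks listing background as cargo.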